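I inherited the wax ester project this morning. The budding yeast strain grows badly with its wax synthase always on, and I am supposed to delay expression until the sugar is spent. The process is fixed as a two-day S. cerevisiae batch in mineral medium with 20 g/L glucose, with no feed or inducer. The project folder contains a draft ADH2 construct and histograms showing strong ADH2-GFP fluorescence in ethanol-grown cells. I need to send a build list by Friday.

Cells living on the ethanol they have just made do not express genes like cells grown on ethanol from the outset. So these histograms can't tell me what our batch will deliver. ADH2 could be something like thirty times weaker after the shift. Perhaps protein synthesis has already dropped by the time it switches on, though I shouldn't treat that explanation as settled.

I want something that is already climbing as glucose disappears. SSA1 and HXT7 both do that, with HXT7 topping out around day one and SSA1 around day two. Our harvest makes SSA1 my first pick. ADH2 stays for comparison, and I'd reconsider it if we ever moved to rich medium or an ethanol feed.

My list is therefore those three plus TEF1 as a yardstick, each driving GFP with an identical terminator. I'll integrate them at the same locus to keep copy number out of it, and grow the untagged parent alongside.

The essential thing is to use our real medium for the full two days. I'll add 100 mM MES against acidification. I need early samples, samples every four hours or so around the shift, and more through to harvest. Our inoculum and strain will affect the timing, so I'll assay glucose and ethanol too.

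Each sample goes straight onto the cytometer for 5,000 to 10,000 cells. Mean fluorescence and the two scatter means give me the size-corrected N = FL / sqrt(FSC × SSC). I'll plot 100 × (N / Nref − 1), with the parent supplying Nref.

I'm looking for little signal early and plenty during production, remembering that lingering GFP doesn't prove ongoing transcription. SSA1 has only slim reporter evidence behind it, and synthase stress could trigger it prematurely, so I'll check leakage in the producer. The best two promoters get the real gene, and then I'll measure wax titre and growth. Recovered growth without wax would solve nothing.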